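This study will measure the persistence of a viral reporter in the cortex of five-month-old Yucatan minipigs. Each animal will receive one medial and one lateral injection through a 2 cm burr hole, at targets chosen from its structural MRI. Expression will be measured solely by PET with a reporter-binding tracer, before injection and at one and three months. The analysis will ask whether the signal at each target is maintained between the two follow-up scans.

Keep both targets where the anatomy calls for them, and analyze medial and lateral sites by the same standard PET procedure.

Position within the hole matters when a young minipig is reopened for optical imaging after 1–3.5 months. Lateral sites then end up under bone while medial sites stay visible, so hidden fluorescence can be mistaken for failed expression. That finding rests on limited observation, and its cause is unsettled. Here the only readout is PET, whose photons pass through the skull. Whatever causes bone to cover a site, the site remains measurable.

The analysis will proceed as follows.

1. Record each injection position on the animal's structural MRI, and define the target regions and an uninjected reference region before viewing follow-up uptake.

2. Use the same tracer protocol, acquisition timing and reconstruction settings at every visit. Apply the usual attenuation correction using anatomy from that visit, since the animals are growing.

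3. Register each scan to the MRI using the brain, and inspect the alignment before extracting values.

4. Divide uptake in each target by uptake in the reference region. Subtract that target's preinjection ratio to obtain its signal above baseline.

5. For each target, subtract the one-month value from the three-month value. Report the mean change and its confidence interval, treating the animal as the independent unit and keeping its two sites paired.

6. Apply the same quality checks to all sites, including those for motion, tracer delivery and registration. Interpret weak uptake within the scanner's ordinary limits of sensitivity and resolution.

A weak lateral signal will be read in the same way as a weak medial one. There is no reason to move an injection toward the midline, remove bone before a scan or exclude a site because skull lies above it. Both targets will be injected as planned and included in the persistence analysis.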